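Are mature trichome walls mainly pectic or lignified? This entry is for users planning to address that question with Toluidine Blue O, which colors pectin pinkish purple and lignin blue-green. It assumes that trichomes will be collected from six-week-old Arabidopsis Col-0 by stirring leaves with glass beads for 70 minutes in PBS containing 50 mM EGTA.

The color you see reflects release method and staining time as well as wall chemistry. Most stirred trichomes show little color after five minutes, when most vortexed ones are already pinkish purple. Both reach that shade in about an hour, though the difference hasn't been put into numbers. Early paleness therefore demonstrates neither missing pectin nor lignification. Leave your sample in the dye for about an hour, and treat a second aliquot with Ruthenium Red. If they turn pinkish purple and red respectively, conclude that the walls contain pectin.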